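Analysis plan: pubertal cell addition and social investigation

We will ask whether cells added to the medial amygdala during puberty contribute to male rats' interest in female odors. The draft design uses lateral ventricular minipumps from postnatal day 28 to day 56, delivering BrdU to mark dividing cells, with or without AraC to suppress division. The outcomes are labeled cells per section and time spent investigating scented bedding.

We will remove BrdU from the pumps and inject both groups intraperitoneally each day. Limited evidence suggests that ventricular BrdU and AraC act mainly near the ventricles, missing the medial amygdala even over four weeks.

Because injections fix only the labeling, we will first measure knockdown, 1 − (mean AraC count ÷ mean vehicle count), in the amygdala and a periventricular control. Behavioral testing will proceed if both show knockdown. If only the control does, we will validate local infusion. Without amygdala knockdown, unchanged investigation will not count as evidence that these cells are unnecessary.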